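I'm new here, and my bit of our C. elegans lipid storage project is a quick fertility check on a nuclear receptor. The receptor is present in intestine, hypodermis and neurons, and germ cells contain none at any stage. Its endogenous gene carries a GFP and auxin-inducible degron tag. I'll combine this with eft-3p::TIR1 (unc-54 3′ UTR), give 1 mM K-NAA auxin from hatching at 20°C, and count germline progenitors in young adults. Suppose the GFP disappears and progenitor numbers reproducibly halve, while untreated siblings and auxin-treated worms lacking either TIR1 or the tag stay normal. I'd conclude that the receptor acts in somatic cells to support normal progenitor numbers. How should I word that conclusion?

The first thing to weigh is where the receptor is available to be destroyed. Your TIR1 construct is designed for somatic expression, and any leak into the germline would matter only if there were receptor there to remove. Since germ cells contain none at any stage, the whole pool being depleted is somatic. That also rules out a maternal germline supply as the relevant target.

Timing is comfortable too. Auxin-induced degradation generally takes tens of minutes to a few hours, whereas development from hatching takes a little over two days at 20°C. The receptor should therefore be depleted for nearly all of the expansion from two germ cells to roughly two hundred progenitors per gonad arm. A trace could survive below GFP detection, but that would tend to make you underestimate its contribution.

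Could the method itself halve the count? Millimolar auxin can affect physiology, TIR1 can cause some degradation without auxin, and a tag can impair a protein. Your treated worms lacking TIR1 or the tag cover auxin alone and activated TIR1, while the untreated siblings cover the tag and basal degradation. With all of them normal, a reproducible twofold drop points to receptor loss.

The route could be indirect, through lipid supply, feeding, developmental pace or signalling to the niche. Each would still be a somatic action, so none undermines your claim. They would matter if you named one tissue or proposed direct control of germ cell division, and you are doing neither.

Your conclusion is sound, and with those results I would state it confidently: “The receptor acts in somatic cells to support normal germline progenitor numbers. It is absent from germ cells, and its auxin-induced somatic depletion from hatching reduced progenitor numbers by approximately half in young adults.”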